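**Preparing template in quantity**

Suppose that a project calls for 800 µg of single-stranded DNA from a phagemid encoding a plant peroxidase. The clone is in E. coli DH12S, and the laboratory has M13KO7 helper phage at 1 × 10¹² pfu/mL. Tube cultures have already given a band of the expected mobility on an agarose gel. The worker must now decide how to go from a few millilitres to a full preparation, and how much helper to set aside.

Grow the entire volume first, and then infect it. Using an infected tube to seed large flasks seems economical, but with this host and helper, yield follows the number of cells initially infected. Later growth cannot be trusted to multiply production, and dilution after infection can leave no detectable product. Likewise, infection at OD600 0.05–0.1 gives several times less DNA than infection near 0.6, where yield levels off.

1. Prepare three or four 2 L baffled flasks, since a good one can supply over 300 µg. Put only 200 mL of selective 2xYT in each, because fuller flasks aerate poorly.
2. Grow the clone at 37 °C and 225 rpm to OD600 0.6.
3. Add helper at a multiplicity of infection (MOI) of 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. MOI 3 takes about 0.3 mL of this stock per flask. Once nearly every cell is infected, more adds nothing.
4. Incubate for 30 minutes at rest and 90 minutes with shaking. Add kanamycin to 75 µg/mL and shake overnight, undiluted.
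5. Digest the particles from 1 mL for an hour at 42 °C in 50 µL of TE with 0.1% SDS and 100 µg of proteinase K. A 0.7% agarose gel should show a strong phagemid band, perhaps beneath a faint helper band.
6. Clear and filter the remaining supernatant. Add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, hold at 4 °C for at least an hour, and pellet.
7. Lyse in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify. Purify on one suitably rated anion-exchange column per flask, aiming for an A260/A280 near 1.8.

Results differ among laboratories, and some other strains tolerate dilution well. Before scaling up, use step 5 to compare early with late infection at one MOI, and diluted with undiluted cultures.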